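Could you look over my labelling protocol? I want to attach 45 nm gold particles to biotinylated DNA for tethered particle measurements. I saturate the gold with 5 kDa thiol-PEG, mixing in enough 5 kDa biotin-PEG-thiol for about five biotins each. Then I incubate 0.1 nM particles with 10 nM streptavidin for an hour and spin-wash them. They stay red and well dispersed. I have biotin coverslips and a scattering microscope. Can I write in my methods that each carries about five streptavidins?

You cannot claim five yet, because most of your particles may have none. Your biotin chains are the same length as the crowded chains around them, so their ends probably spend most of their time buried. Streptavidin can then bind at around 10²–10³ M⁻¹s⁻¹, compared with 10⁷ in solution.

The filled fraction is about 1 − exp(−kCt), where k is that constant, C is protein concentration and t is time. An hour at 10 nM would fill a few percent of sites at best, leaving over four fifths of your particles empty despite the hundredfold excess. Their colour only tells you that they have not aggregated.

Here is what I would do.

1. Replace the plain PEG with 3 kDa material and keep the biotin on 5 kDa. This matters most. If you cannot change it, begin with micromolar streptavidin.
2. Load aliquots for an hour at 20 nM, 200 nM and 2 µM. Drip the gold into stirred protein to keep aggregation low.
3. Wash them thoroughly and bring them, along with your present batch, to the same particle concentration.
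4. Count early sticking events per unit time on your coverslips, subtracting the count for particles blocked with free biotin. Make sure the rate is well below what diffusion could deliver, or good and poor batches will look similar.
5. Use the most heavily loaded new batch as your reference, once you see that the top two concentrations give similar rates.
6. Calculate m = N × (rate/reference rate), with the saturated loading N no greater than five. The empty share is exp(−m). For instance, a fifth of the reference rate would mean at most one protein on average and over a third empty.
7. Watch weak batches for particles that visit without sticking, and try a longer incubation to see whether their sites eventually fill.

Report the loading as inferred, because it assumes that sticking is proportional to protein number. The rate constants also have a narrow evidence base, so let your own series set the recipe.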